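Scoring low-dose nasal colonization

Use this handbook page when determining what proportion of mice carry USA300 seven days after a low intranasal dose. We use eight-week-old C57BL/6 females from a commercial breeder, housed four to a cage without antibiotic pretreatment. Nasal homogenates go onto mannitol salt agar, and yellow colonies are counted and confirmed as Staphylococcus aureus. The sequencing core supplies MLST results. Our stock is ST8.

An ST8 result does not establish that you recovered USA300. Breeders' mice can carry other ST8 strains, identical at all seven MLST genes. Because these residents may also block the inoculum, a batch can appear fully colonized when none of it carries our strain.

1. Take nonlethal nasal and fecal cultures from each shipment before dosing, and freeze any S. aureus. A breeder's clean history does not cover new animals.
2. Remove cages holding carriers from the main experiment. If you keep them, house and analyze them separately, because failure in carriers does not show that the dose fails in other mice.
3. Cage sham-inoculated animals from that shipment on their own. Growth from them warns of missed carriage or cross-contamination.
4. On day seven, pick 14 random colonies per mouse. The probability of missing a strain at frequency f in n picks is (1 − f)^n, so this finds a 20% minority about 95% of the time. Selective plates can reveal rarer cells once you have shown that residents cannot grow on them.
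5. Sequence the spa repeats of these colonies, the stock, and any arrival isolates. Never skip this step, since attribution rests on it. Score different types as other strains.
6. If residents share the stock's spa type, or baseline status is unknown, confirm matches by whole-genome comparison or a validated strain-specific marker. In those cases spa alone cannot settle the origin.
7. Report the proportion of mice with confirmed USA300, and estimate burden as total CFU times the matching fraction. Tabulate mismatches by cage and shipment, because clusters suggest prior carriage.

If you have only MLST, write "ST8 S. aureus, origin unconfirmed." These safeguards have not been formally validated. They rest on incidental findings at one facility, with exclusion inferred, so log every arrival screen to track our own experience.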